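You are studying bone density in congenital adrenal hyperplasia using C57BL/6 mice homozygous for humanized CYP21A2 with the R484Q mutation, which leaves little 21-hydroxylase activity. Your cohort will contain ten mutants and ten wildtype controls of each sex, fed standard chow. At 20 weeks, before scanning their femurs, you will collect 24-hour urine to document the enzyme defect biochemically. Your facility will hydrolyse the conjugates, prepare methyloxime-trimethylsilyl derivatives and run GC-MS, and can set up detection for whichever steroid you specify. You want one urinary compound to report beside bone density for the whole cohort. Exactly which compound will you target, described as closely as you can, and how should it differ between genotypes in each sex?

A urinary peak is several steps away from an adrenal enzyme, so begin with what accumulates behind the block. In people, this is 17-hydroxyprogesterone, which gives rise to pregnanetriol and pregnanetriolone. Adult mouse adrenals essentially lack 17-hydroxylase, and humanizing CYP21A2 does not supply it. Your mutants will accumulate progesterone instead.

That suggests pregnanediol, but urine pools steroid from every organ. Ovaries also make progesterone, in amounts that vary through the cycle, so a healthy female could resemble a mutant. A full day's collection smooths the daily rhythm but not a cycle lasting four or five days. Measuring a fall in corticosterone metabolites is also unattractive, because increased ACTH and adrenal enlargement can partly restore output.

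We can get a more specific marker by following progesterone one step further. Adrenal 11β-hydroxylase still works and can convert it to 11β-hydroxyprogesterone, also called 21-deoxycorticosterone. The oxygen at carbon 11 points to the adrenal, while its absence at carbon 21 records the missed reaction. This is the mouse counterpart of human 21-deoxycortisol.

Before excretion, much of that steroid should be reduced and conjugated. As it passes through the liver, it also meets cytochrome P450 enzymes that add hydroxyls to the rings. Your facility's hydrolysis removes conjugates but leaves those oxygens in place. How many should the assay allow for? Mice hydroxylate steroids readily, characteristically at carbon 6, and each new hydroxyl adds 88 to the silylated mass. Counting only the adrenal one could put you on the wrong compound.

No principle fixes the number. Limited experimental evidence, rather than deduction, identifies a ring-reduced progesterone with three added hydroxyls, probably at carbons 6, 11 and 16, as the marker that rises in both sexes. Its structure is only partly characterised, and simpler metabolites have not been ruled out. For one ketone and four hydroxyls in all, the calculated derivative mass is 683.

Target tetrahydroprogesterone with three additional hydroxyl groups, expecting it to be strongly raised in male and female mutants alike. Calculated ions may not be the best ones to monitor, so compare a few mutant and wildtype samples of each sex by full scan before fixing the method.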